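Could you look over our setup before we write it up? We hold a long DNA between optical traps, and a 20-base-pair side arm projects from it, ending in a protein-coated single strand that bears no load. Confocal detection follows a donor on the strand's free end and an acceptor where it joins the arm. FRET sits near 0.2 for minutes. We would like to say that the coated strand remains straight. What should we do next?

Move the acceptor before making that claim. The free end may be folding onto the arm somewhere your present dye hardly senses, and longer recordings would leave that blind spot intact. Prepare two more arms, labeled about four and eight base pairs from the join. Keep the donor, buffer and tension unchanged, establish bare and coated baselines for each, and compare traces for brief upward jumps. Even this small relocation can greatly enlarge them, though the deeper site is not always better. Until then, report only that you detected no close approach between the dyes.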